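When does a zero mean that nothing is there? Sequencing small RNAs can find no virus in a batch of mostly infected plants. The method relies on the plant cutting viral RNA into fragments, and that response is possibly weak in persistent infections.

An injured rat can score zero on a rotating rod because it declines to hold on, although it could. Each measurement needs a contribution beyond the thing being measured.

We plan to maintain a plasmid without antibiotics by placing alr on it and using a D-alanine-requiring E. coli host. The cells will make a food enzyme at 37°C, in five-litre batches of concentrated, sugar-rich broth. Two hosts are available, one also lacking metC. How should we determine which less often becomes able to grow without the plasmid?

The correspondences are:

- **Wanted:** infection, motor ability, or D-alanine independence.
- **Also required:** RNA cutting, willingness, or a wall that holds on the test plate.
- **False verdict:** healthy plants, incapable rats, or a host that cannot lose its dependence.

Weak-walled escapees probably burst on ordinary agar, yet might survive in this broth. We could pick a host for an advantage that production conditions erase.

LB misses roughly nine in ten of the escapees recoverable with osmoprotection, and can show a metC benefit that protective agar doesn't. Plate washed, independent, plasmid-free cultures of both hosts on LB and on brain-heart infusion agar with 100 g/L sucrose and 5 mM magnesium sulfate. Restreak on the same medium, divide by supplemented viable counts, and compare the hosts on each.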